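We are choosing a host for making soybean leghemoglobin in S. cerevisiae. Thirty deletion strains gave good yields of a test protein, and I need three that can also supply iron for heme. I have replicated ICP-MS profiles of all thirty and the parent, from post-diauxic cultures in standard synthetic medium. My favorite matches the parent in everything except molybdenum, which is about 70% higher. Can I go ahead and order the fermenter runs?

Hold that order until you have tested your favorite for iron deficiency. Raised molybdenum can be the only visible sign of defective high-affinity iron uptake, with no significant shift in Fe, Cu, Co, Mn or Zn. Poor copper delivery can look identical, because the uptake oxidase Fet3 needs copper. The leading alternative is a mitochondrial defect, which often lowers K and Mn but sometimes does not. Any of these could compromise heme production.

Rescore all thirty on biomass- and plate-corrected values, subtracting the parent's median and dividing by the robust standard deviation. Set aside those above roughly 3.5 for Mo. Also set aside those below −3.5 for either Fe or Cu, since uptake mutants show those decreases in some laboratories.

For these strains, measure iron-regulon expression and growth with an iron chelator. See whether iron or copper supplements bring Mo down and correct any poor growth on glycerol.

Include fet3 and ctr1 deletions, because the Mo-only signature has little independent support. Normal Mo does not guarantee healthy iron supply either, so put your three finalists through the same assays.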